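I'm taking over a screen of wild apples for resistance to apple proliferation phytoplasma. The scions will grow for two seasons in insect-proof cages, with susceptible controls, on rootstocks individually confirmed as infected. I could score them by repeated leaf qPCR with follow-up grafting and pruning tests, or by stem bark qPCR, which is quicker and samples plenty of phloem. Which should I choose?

The obvious fear is that some plants will escape challenge, but every rootstock is verified. What bothers me more is the open channel between a permanent source and the tissue being judged. A marker that travels and persists makes the receiving end look productive. I remember that in liposome selections, useless genes get amplified beside useful ones, probably on building blocks that escape from their neighbours' compartments.

My rootstocks could be those neighbours, stocking the scion's bark with phytoplasma DNA regardless of whether anything multiplies there. Bark scores would then make me reject resistant apples.

I don't know that this happens in apple. In citrus greening, though, stems on infected rootstocks can read positive at the tip, occasionally at susceptible levels, without positive leaves or transmission. Import is the likely explanation.

I'll take the first route, and reject nothing on stem Ct. I'll test midribs in both seasons, graft two apical pieces onto healthy susceptible apple, and follow those recipients for two years. Last, I'll cut to 5 cm above the union and test regrowth, starting at the citrus interval of 30 days. Negatives will count only once the same test is positive in my controls.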